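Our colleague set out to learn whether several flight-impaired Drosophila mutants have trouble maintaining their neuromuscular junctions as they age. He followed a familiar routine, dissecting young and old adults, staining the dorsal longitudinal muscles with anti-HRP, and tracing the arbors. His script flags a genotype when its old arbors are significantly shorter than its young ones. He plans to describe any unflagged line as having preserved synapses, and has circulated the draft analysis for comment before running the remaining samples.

The flagging rule should be replaced, because it could miss every affected line. Anti-HRP outlines neuronal membrane regardless of the state of its synapses. In mutants of this kind, arbors commonly grow or remain level while synaptic proteins disappear from their boutons. Shortening does occur, but the direction depends on background and perturbation, and can differ between an allele and a knockdown of one gene. The proportion of boutons retaining markers is a much more consistent sign of decline.

The revised procedure should run as follows.

1. Label young and old tissue for Synapsin and dPak together with HRP, giving the primary antibodies 48 hours at 4°C.
2. Standardize the sampled volume, on which length depends. A suitable stack is thirty 1 µm slices from the anterior surface of fiber D, taken at 63× with 2.5× zoom.
3. Define neurites and boutons from HRP without consulting the other channels. Otherwise, boutons that have lost Synapsin will go uncounted.
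4. Set one threshold per marker from young controls, and make 100 × positive boutons / all boutons the primary outcome.
5. Give both raw bouton counts and density, calculated as 1,000 × boutons / length in µm. A longer arbor has lower density even with no boutons lost.
6. Test each mutant against its own background with a genotype-by-age interaction, and make the length test two-sided. Controls can also gain length and lose density.
7. Measure flight at both ages and compare it with the staining.

He can then report evidence of a maintenance defect wherever marker loss exceeds that of controls. He should stop short of claiming functional failure, since markers can decline without a clear flight defect, and should describe compensatory sprouting only as a possibility. These expectations rest on single alleles and small groups, so he should run a pilot to gauge direction and effect size in his own stocks.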